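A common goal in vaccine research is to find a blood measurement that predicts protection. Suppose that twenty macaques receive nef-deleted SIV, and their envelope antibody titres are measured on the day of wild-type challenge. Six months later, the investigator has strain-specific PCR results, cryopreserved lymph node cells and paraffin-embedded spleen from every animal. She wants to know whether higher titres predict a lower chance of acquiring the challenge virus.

The natural first move is to compare titres between PCR-positive and PCR-negative animals. However, the negative group may include animals that acquired virus and then contained it. An antibody associated with control could thus appear to block acquisition.

The outcome must be settled first, using the protein that the vaccine lacks. Expose node cells to Nef peptides unique to the challenge virus, measure cytokine-producing T cells, and subtract the unstimulated percentage. Judge responses against vaccinated, unchallenged animals. In parallel, stain spleen for wild-type Nef and score it blind with positive and negative controls. Both tests matter because memory may persist after antigen disappears, and both require the vaccine's deletion to remain unrepaired.

Next, plot titres separately for animals with challenge viraemia, those with only reproducible traces, and those with no evidence of infection. Set unresolved cases aside. For acquisition, count the trace group as probably infected, then repeat the analysis without it. These markers are poorly validated, so an association that depends on how that group is handled remains provisional.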